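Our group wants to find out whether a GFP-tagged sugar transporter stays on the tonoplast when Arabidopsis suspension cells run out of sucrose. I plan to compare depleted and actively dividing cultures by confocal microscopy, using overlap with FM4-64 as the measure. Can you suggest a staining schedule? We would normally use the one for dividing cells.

Borrowing the schedule from dividing cells assumes that dye reaches the tonoplast equally fast after depletion. If it does not, you could mistake other membranes for tonoplast. In budding yeast, delivery reportedly slows in early stationary phase, where the starting chase is 3 h instead of 0.5 h, and even then many pep4Δ and atg15Δ cells are incompletely labelled.

Whether Arabidopsis behaves similarly needs testing. Image each line and condition at your usual time and later, counting clean tonoplast outlines versus surface or punctate staining. Use a chase that labels nearly all cells cleanly or, failing that, a validated tonoplast marker.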